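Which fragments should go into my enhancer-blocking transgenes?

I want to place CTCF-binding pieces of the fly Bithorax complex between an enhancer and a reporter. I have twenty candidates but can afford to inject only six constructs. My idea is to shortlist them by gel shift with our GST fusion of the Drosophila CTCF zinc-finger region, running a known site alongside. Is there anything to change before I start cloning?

Your fusion contains only the zinc fingers, and that could distort the shortlist. The 11 fingers fail to shift certain Bithorax sites that an equal mass of complete CTCF binds, so you risk throwing out good candidates. Your known site won't necessarily warn you, since it may be among those the fingers do recognise.

Make the GST fusion with full-length CTCF, which is active when produced in bacteria. Begin at 0.2 μg per reaction, incubate with each radiolabelled 150–250 bp probe for 15 minutes at room temperature, and resolve on a cold 3.5% native polyacrylamide gel. Keep your known site, and add a GST-only lane and an unrelated probe. Once those behave, list shifted fragments as binders in vitro and the others as unbound in this assay. Put anything previously rejected with the fingers back into the screen.

Some Bithorax fragments that shift have little or no ChIP signal, so use ChIP to learn which are occupied at their native positions. Then pick your six from the full-length binders, favouring those with enrichment.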